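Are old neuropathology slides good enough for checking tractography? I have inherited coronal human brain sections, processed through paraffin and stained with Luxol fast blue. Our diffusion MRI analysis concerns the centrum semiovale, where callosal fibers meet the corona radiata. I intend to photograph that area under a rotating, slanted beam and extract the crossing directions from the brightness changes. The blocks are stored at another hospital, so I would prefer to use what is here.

Use the stained slides you already have. Fetching blocks would be worthwhile if you needed cortex or deep nuclei, because gray matter orientations are best captured before the paraffin comes out. They become indistinguishable from noise after dewaxing, and stains rescue them incompletely. The centrum semiovale, however, is white matter, which scatters well enough after routine processing. The particular stain makes little difference.

Start with dust-free glass and a beam inclined near 45°. Find a nonsaturating exposure on your slide and lock it while you sample the entire circle every 10°. To remove illumination bias, divide each exposure by a smoothed, normalized image of a diffuser lit from the same direction.

Within a pixel's angular profile, match peaks lying about 180° apart. Their mean angle, taken modulo 180°, is one fiber orientation, and a second pair reveals a crossing population. Check that the nearby corpus callosum follows its expected course. Finally, project your MRI directions into the section plane before comparing, because these optical orientations are in-plane.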